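An assay that reaches its limit early gives the same answer for very different samples.

Stationary-phase yeast, for example, die in glucose without other nutrients. Some gene deletions protect them strongly at the lowest fully lethal dose but appear ineffective at the conventional, much higher one, possibly because excess glucose bypasses individual death pathways.

Likewise, a developing nerve tract is scored as reaching its target even when many fibres stop at a bend, since the rest complete the journey. The defect emerges on measuring how much the tract narrows. The mechanisms differ, but both scores have run out of room to register change.

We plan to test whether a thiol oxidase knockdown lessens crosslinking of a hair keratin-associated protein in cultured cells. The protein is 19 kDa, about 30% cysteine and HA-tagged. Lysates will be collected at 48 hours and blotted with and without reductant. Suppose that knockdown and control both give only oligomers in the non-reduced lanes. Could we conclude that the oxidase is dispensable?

A lane containing only oligomer is also at its limit, where further differences go unrecorded. Omitting reductant is the extreme condition, like excess glucose, and a few surviving disulfides could preserve the band as a few fibres preserve arrival. The knockdown might remove many links and still be called harmless. For this protein that is a suspicion, but it leaves the result uninformative.

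Very cysteine-rich proteins may reveal differences only when partly reduced, so check as follows.

1. Block free thiols with N-ethylmaleimide during lysis.
2. Give both lysates a trial series of 0, 1, 4, 10 and 30% β-mercaptoethanol. Do not assume that the customary dose reduces completely.
3. Match protein concentration, exposure time and heating.
4. Compare oligomer fractions where the control is partly dissociated. A less crosslinked knockdown should release more monomer there.
5. Confirm at that dose with independent lysates.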